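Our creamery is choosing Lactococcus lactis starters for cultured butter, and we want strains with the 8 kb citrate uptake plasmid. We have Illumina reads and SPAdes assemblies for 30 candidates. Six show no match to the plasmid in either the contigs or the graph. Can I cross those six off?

Check their reads first. SPAdes can erase a whole plasmid from both outputs despite having enough reads to reconstruct it.

Align each strain's trimmed reads to its assembly combined with the citrate plasmid. Measure how much of the plasmid is covered, and divide its median depth by the chromosome's. Keep strains with nearly full coverage and a ratio like that of confirmed carriers, using a plasmid-free strain to gauge background. Settle borderline results by PCR on the sequenced DNA. Cross a strain off only when ample reads show no plasmid-specific coverage.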